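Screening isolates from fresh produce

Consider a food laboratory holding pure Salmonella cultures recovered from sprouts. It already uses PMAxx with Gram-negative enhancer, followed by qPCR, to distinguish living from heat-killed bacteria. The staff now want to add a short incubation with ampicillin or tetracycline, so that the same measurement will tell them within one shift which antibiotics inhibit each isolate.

The usual approach is to retain the enhancer throughout and interpret lost signal as susceptibility. Its flaw is that dye entry measures permeability, which antibiotics can alter without killing. In E. coli, ampicillin followed by dye and enhancer can make resistant cells look heat-killed, while drug-free live and killed controls behave normally. Tetracycline presents the reverse difficulty, as susceptible cells can look resistant unless enhancer is added.

These effects have limited support even in E. coli and are not established for Salmonella, so the laboratory must determine its own conditions for each drug.

Known resistant and susceptible Salmonella are incubated with and without antibiotic. Each suspension is divided among no dye, dye alone, and dye plus enhancer, with heat-killed and no-template controls alongside. The analyst calculates ΔCt = Ct with dye − Ct without dye. A condition is acceptable when exposed resistant cells resemble live controls and exposed susceptible cells give clearly larger values.

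Both exposed strains then accompany every batch, and failure of either makes it indeterminate. Calls remain presumptive until validated against broth microdilution.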